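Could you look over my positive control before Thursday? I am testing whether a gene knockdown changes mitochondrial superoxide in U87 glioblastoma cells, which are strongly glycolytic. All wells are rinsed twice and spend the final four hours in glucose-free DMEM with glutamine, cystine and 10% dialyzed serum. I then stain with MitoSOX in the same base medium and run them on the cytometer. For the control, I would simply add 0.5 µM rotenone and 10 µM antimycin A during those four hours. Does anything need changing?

Go ahead as planned. This control can disappoint when glycolytic cancer cells receive the inhibitors for several hours with glucose present. The signal may then barely rise, even at high doses, whereas the same treatment without glucose can raise it greatly. Your cells already spend the whole exposure without glucose, and your rinses and dialyzed serum take care of carryover.

1. Add the inhibitors at the start of the four hours, and give matching wells the same amount of solvent.
2. Stain with 5 µM MitoSOX for 30 minutes, wash, and acquire promptly.
3. Include a spectrally compatible viability dye, and compare median fluorescence among live single cells.
4. If many cells die, shorten the incubation for every group. Cells rich in the cystine transporter SLC7A11 can die within hours in this medium.

Experience with these inhibitors differs between laboratories, so confirm on Thursday that the treated wells separate clearly from the solvent wells. Once they do, proceed with your knockdown comparison.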